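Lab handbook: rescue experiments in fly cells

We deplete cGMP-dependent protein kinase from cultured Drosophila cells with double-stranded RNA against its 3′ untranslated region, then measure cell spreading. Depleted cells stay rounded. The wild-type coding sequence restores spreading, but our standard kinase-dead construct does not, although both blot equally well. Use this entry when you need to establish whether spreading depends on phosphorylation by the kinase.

1. Add mutants that cannot be switched on, starting with a single substitution at a cGMP contact in the regulatory domain. This matters most, because the kinase-dead substitution may also change conformation or partner binding. A blot cannot show that, and another active-site mutant could share the defect.
2. Add the whole regulatory region without the kinase domain. Cutting into an interaction domain could cause an unrelated failure.
3. Express everything at matched levels in depleted cells, so that dose cannot explain differences.
4. Measure each variant's cGMP-stimulated activity, ideally in these cells. Regulatory substitutions can leave the kinase working or even switch it on.
5. List activity beside spreading. One verified inactive variant that restores spreading argues that phosphorylation is dispensable, even if the others fail, because failure has many possible causes. If all fail, a requirement is more plausible but unproven.
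6. Recheck any rescuing mutant for weak activity, since its active site may be intact. Rescue by the fragment in knockout cells is stronger confirmation.

Until then, record catalytic dependence as unresolved.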